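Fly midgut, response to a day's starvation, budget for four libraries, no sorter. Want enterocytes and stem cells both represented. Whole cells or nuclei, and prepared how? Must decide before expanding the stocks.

Use nuclei from frozen midguts. Large, fragile enterocytes survive dissociation poorly, and freezing preserves the starvation response. Make two fed and two starved libraries from independent cohorts.

1. Expand for about 50 mated females per library, aged 5 to 7 days, plus 100 for a pilot. Starve for 24 hours on 1% agar, moving controls to fresh food, and harvest at the same time of day.
2. Dissect in cold PBS, removing crop, tubules and hindgut. Snap freeze in batches every 15 to 20 minutes.
3. Dounce on ice in 1 ml of nuclei buffer with 0.1% Triton X-100 and 0.2 to 1 U/µl RNase inhibitor. Start with 10 to 20 strokes per pestle, checking release under the microscope.
4. Filter at 40 µm, spin at 500 g for 5 minutes, and wash in PBS with 1% BSA and inhibitor. Add a sucrose or iodixanol cushion if debris is heavy.
5. Count with DAPI, confirming that both small diploid and large polyploid nuclei remain, and target 8,000 to 10,000 per library.

Filter gently during analysis, since stem cell nuclei contain little RNA. They may cluster with enteroblasts as esg positive progenitors. If separating those two matters most, whole cells digested with elastase are better, at the cost of enterocyte bias.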